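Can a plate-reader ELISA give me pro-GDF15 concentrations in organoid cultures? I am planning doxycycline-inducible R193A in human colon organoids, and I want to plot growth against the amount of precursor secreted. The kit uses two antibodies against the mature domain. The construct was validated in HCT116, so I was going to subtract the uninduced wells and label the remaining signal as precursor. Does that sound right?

That label assumes your organoids leave the mutant uncut. Your antibodies recognize mature GDF15, so any released after induction survives the subtraction and gets counted.

R193A does push secretion toward precursor in HCT116, SW480 and LoVo. However, Caco-2, also colorectal, still gives a mature-sized band. Those are cell lines and your organoids could go either way, so separate the forms by size before trusting the plate.

Induce C-terminally tagged wild type and R193A in parallel organoid cultures. Put both conditioned media on a single reducing blot and probe for the tag, which leaves out the organoids' native GDF15. Don't substitute lysates, since in those lines even wild-type lysate is nearly all precursor. If the mutant shares the mature-sized band with wild type, the block is incomplete.

In that case, try a motif search first. Go through the entire precursor, mature domain too, looking for two arginines separated by two residues. It is quick, although a hit doesn't show that your organoids cut there.

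Unless the blot shows negligible mature product from R193A, label your axis "immunoreactive GDF15" and leave the precursor claim out.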